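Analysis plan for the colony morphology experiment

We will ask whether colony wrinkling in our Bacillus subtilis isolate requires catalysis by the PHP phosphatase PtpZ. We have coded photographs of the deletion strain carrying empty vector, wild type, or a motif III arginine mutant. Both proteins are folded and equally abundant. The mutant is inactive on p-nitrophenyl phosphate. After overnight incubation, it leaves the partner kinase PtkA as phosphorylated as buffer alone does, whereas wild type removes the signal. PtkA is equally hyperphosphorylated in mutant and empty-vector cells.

Compare wrinkling in the mutant directly with the wild-type and empty-vector controls, scoring blind and treating independent cultures as replicates. Rescue can mislead when a mutant has been declared inactive only on artificial substrates, because it may still dephosphorylate its natural partner. This mutant leaves PtkA itself phosphorylated, both overnight and in cells, so the standard interpretation applies without further assays. We will read restored wrinkling as support for a noncatalytic role, and resemblance to empty vector as evidence that catalysis is probably required.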